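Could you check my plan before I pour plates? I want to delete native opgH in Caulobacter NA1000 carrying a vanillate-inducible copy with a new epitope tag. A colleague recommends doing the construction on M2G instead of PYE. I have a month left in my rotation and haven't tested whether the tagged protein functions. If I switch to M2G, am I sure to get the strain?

Most people would build on PYE, where OpgH depletion strains can fail to be recovered even though finished ones grow well there with inducer. You could lose your month without suspecting the plates.

But no, M2G is not sure to work. Its advantage comes from a brief observation with no measured success rate or known cause. Also, depletion is lethal in both media, so if your tag inactivates OpgH, M2G won't rescue it.

It is still the right place to start. Work at 30°C, keep 0.5 mM vanillate in cultures and plates, and expect slower colonies. Since time is short, include the diagnosis now. Split your deletion and a neutral control between M2G and PYE, matching inducer and selection, and genotype about 24 colonies per medium.

If even the control fails, fix the procedure. If you get only the control, check construct toxicity and complementation, using an untagged copy for comparison. If you get a verified deletion on M2G, freeze it and use M2G for any further modifications.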